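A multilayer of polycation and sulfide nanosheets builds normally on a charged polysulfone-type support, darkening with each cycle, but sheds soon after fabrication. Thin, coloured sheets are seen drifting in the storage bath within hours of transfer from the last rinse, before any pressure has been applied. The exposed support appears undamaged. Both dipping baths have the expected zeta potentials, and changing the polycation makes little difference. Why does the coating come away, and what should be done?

The likeliest cause is that the coating went into storage without ever drying. Electrostatic attraction alone may not anchor a fresh film, so it lifts off in sheets. A mismatch in salt or pH between rinse and bath can add swelling.

After the last rinse, dry at 60 °C for 10 minutes, then immerse. This probably brings film and support into closer contact. Expect some flux loss, and avoid complete drying, which collapses pores. These conditions suit MoS2 on polysulfone/sulfonated polysulfone, so check yours by soaking dried and undried coupons overnight, then measuring flux and rejection. Stay below about twelve bilayers and match the bath to the rinse.

If peeling persists, wash fresh support in 25% isopropanol, then water, to remove preservatives. Prime for an hour with 2 mg/mL dopamine in 10 mM Tris, pH 8.5, rinse, and start with the polycation. Failing that, use polyethyleneimine and crosslink with 0.5% glutaraldehyde for 30 minutes.

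Fading without shedding would suggest sulfide oxidation, so store dark and deaerated.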